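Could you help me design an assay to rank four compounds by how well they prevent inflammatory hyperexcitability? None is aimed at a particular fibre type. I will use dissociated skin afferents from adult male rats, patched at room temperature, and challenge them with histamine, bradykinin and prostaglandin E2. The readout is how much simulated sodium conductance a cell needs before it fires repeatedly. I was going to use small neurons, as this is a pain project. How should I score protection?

First secure a large response for the compounds to prevent. In small neurons, your cocktail reduces the required conductance by no more than about a third, leaving little to rank. In medium–large neurons, the reduction is about half to two-thirds. Patch transiently spiking cells above 30 µm, and budget for about 40% never firing repetitively.

With compound or vehicle present, set each cell to −65 mV and find rheobase within 50 pA using 0.5 s steps. Add NaV1.3-like conductance until a 2 s rheobase step yields more than three spikes. Divide that conductance by capacitance to get g*. Add the mediators at 10 µM each, reset the voltage, find the new rheobase and measure again.

Take baseline minus exposed g* for each cell. Avoid fold changes, since g* can reach zero, and retain cells that do. Protection is the mean fall with vehicle minus the mean fall with compound. Check also whether a compound alters baseline g*.

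Describe the ranking as applying to putative A-fibre neurons, and run all four compounds in these larger cells.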